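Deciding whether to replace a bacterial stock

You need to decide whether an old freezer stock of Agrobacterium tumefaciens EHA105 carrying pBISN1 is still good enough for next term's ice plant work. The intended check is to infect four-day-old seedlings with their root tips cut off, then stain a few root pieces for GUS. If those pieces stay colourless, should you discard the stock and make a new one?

Discarding it on that result could cost you a good stock, because these roots don't stain even when transformation succeeds. In three- to five-day-old ice plant with this strain and vector, cutting the root tip increases how many seedlings stain, but the blue appears mainly in cotyledons and less often in hypocotyls.

Keep the shoots from the infected batch and try the cotyledons first, staining them in X-Gluc and checking for blue tissue. Disregard colourless roots when judging the stock. If the cotyledons show GUS, the bacteria still deliver the reporter, so keep the stock.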